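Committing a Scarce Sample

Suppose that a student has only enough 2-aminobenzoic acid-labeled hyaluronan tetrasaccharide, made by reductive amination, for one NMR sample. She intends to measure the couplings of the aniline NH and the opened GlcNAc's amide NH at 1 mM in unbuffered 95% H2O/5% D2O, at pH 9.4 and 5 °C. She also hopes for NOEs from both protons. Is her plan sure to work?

She can rely on it for the couplings. Although amides commonly disappear in alkaline water, this one remains measurable at 5 °C, and pH 9.4 serves the pair best across the range from 2 to 11. The NOEs are another matter, because it is unproven that these readable peaks give usable cross-peaks. She should record the 1D couplings as planned, then recover the material for NOEs between nonexchangeable protons (3 mM, 100% D2O, pH 6.0, 5 °C, 700 ms mixing). After verifying that the nonexchangeable shifts coincide, she should combine the two sets.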